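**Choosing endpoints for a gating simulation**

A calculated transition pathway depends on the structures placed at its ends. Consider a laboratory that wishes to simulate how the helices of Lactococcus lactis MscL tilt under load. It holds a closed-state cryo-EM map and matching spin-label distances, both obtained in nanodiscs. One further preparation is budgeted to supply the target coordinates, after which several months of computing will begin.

Most workers would first choose a short lipid such as DMPC and assemble near its melting point, expecting a thin membrane to flatten the channel. In nanodiscs this can simply return the starting structure, leaving no transition to simulate. The E. coli channel is closed in both DMPC and DOPC discs, whereas long, saturated DSPC shifts it toward expansion. Confined lipid need not behave as it does in an extended bilayer.

The better first trial is therefore DSPC, assembled far beneath its transition near 55 °C. Incubate protein, MSP1D1 and detergent-solubilized lipid at about 1:1:80 for 40 minutes at ambient temperature, then extract the detergent with beads overnight at 4 °C.

Because support comes from a single channel, verify the ensemble before microscopy. Normalize the DEER distribution P and simulated closed distribution Q to unit sum. Require Σ√(PQ) to be consistently smaller, and the area between their cumulative curves larger, than for a DOPC control.

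The eventual map is likely to justify restraints on helices only. Treat it as an expanded intermediate, since full opening lies considerably further along the path.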